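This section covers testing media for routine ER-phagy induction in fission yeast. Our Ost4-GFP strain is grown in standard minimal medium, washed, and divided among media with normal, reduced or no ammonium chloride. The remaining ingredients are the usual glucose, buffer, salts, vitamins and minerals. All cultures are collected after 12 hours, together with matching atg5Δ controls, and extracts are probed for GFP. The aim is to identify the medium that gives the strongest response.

1. Read the recipes before choosing the assay. A cleavage blot can misorder treatments when one of them, notably DTT, hinders digestion in the vacuole. In that case, cargo must be followed by microscopy. These media differ only in nitrogen supply and none includes DTT, so the standard blot is appropriate.

2. Prepare all extracts promptly and in the same way. This keeps breakdown after harvest from adding to the free GFP band.

3. Confirm that the band is absent or very weak in the atg5Δ lanes. This shows that the processing you are scoring depends on autophagy.

4. Subtract local background and express free GFP as a fraction of the free and full-length bands combined. A ratio taken within one lane allows for modest differences in loading.

5. Compare each fraction with that from normal medium, and repeat with fresh cultures. The comparison separates induction from resting turnover, and the repeats show how much it varies.

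6. Adopt the medium with the largest consistent increase. The blot is sufficient for this decision.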